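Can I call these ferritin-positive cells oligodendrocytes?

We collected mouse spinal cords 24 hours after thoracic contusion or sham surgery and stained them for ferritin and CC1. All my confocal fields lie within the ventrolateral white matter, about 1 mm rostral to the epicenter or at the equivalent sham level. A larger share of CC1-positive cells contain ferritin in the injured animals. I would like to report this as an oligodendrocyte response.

Best answer: The usual approach takes CC1-positive cells to be mature oligodendrocytes, which can fail in injured grey matter. Within a day of contusion, neurons near the lesion can acquire CC1 labelling, so a neuronal protein may be credited to oligodendrocytes unless independent markers are used.

Your fields, however, are all in white matter, where CC1 remains usable after injury. Go ahead with the standard analysis. Calculate the percentage of CC1-positive cells containing ferritin for each mouse, compare the groups, and report the result as applying to white matter oligodendrocytes.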